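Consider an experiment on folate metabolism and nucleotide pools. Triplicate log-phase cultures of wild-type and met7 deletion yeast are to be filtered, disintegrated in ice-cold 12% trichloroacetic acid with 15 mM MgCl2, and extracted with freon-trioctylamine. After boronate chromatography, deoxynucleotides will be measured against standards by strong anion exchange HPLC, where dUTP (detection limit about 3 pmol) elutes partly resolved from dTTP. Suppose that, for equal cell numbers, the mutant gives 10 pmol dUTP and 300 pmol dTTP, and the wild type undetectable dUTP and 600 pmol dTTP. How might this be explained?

The mutant is most likely short of thymidylate and is accumulating dUTP as a result.

MET7 encodes folylpolyglutamate synthetase, which adds the glutamate tails that retain folates in the cell and improve their binding to enzymes. Without it, thymidylate synthase is poorly supplied with methylenetetrahydrofolate and converts dUMP to dTMP more slowly. The dTTP pool falls, while dUMP builds up and some is phosphorylated to dUTP faster than dUTPase removes it.

Since the peaks overlap, could the 10 pmol simply be spillover from dTTP? If so, the wild type, with twice as much dTTP, should show about 20 pmol, yet it shows less than 3. An unrelated compound would have to be specific to the mutant, pass the boronate step that removes ribonucleotides, and elute with the dUTP standard, which is much less likely than the expected product of this metabolic block.

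The dUTP:dTTP ratio has thus risen from below 0.005 to about 0.03, roughly sevenfold or more, which would favour uracil incorporation into DNA.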